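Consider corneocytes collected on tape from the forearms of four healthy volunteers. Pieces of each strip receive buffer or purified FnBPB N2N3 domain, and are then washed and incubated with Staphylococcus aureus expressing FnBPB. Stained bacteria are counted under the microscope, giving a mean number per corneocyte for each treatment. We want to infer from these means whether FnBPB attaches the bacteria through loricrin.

Begin with what contributes to a count. After buffer treatment, the mean is U = B + L, where L is attachment through the ligand and B is all other attachment.

A blocker removes a fraction f of L. If the bound blocker also holds bacteria, it adds a term S, giving T = B + (1 − f)L + S.

The observed reduction is therefore U − T = fL − S.

This reduction measures blocked attachment only when S is negligible. FnBPB can promote aggregation, so its bound domain may recruit bacteria through their own FnBPB. If S approaches fL, the reduction vanishes however important the ligand is. Clumping can occur without added zinc, so plain saline does not justify setting S to zero.

One difference cannot determine two unknowns. We therefore need a blocker unlikely to create S, and a second observation that warns of it.

1. Make ClfB N2N3, which also binds loricrin, the principal blocker. Compare it with buffer, FnBPB N2N3, and the nonbinding ClfA domain.
2. Keep B small by using bacteria without redundant adhesins, and measure background with an adhesin-negative strain.
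3. Divide every volunteer's strip among the treatments. Apply proteins at 6 µM for 40 minutes at room temperature, wash, and incubate with bacteria for one hour at 37 °C.
4. With labels concealed, count at least ten corneocytes per condition and compute 100 × T / U for each volunteer.
5. Divide bacteria in clumps by total bacteria to obtain the warning sign for S.

Reduction by ClfB but not ClfA supports shared ligands, though not loricrin uniquely, since ClfB has other partners. When T is near U with new clumps, cancellation is plausible. Without clumps, f may simply be small, so verify activity and titrate.

The term S represents a hypothesis with narrow support. It predicts that immobilised FnBPB domain will retain only adhesin-positive bacteria, which can be checked directly.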